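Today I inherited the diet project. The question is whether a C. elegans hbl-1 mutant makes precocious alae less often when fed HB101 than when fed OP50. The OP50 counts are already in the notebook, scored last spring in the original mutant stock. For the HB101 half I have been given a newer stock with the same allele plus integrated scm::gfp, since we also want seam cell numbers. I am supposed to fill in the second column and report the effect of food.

A quick second column could credit the bacteria with something the marker did. I know that integrated multicopy reporters can hide early alae: lin-42 nulls lose nearly all of theirs with scm::gfp and most with mlt-10::gfp, although the elt-5 mCherry reporter spares them. This is not established for hbl-1, so I have to check.

Would a marked wild type do as a control? No, because it has no early alae to lose. Unchanged seam counts would not reassure me either, since alae can vanish while cell number stays normal.

I therefore need four groups grown together, with each mutant stock on each food. I will hatch eggs onto uncrowded lawns and verify staging by watching molts on both diets. Then I will record alae by DIC as absent, partial or complete, starting with 20 animals per group to catch gross suppression. Within each diet, I will compare the stocks by Fisher's exact test for any alae and for complete alae.

My diet conclusion will come from the unmarked stock, expanded to about 100 animals per food.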